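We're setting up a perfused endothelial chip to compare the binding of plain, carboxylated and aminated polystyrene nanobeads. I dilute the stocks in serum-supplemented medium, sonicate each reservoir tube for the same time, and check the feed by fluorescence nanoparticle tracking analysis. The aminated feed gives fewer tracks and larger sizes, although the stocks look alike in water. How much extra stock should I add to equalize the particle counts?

Hold off on adding stock, because your sonication may be merging beads into clusters. It can do this to aminated beads in serum-containing medium while sparing the other types. Vortexed ones can start mostly single even with almost no zeta potential.

Divide a new feed, vortex one part, sonicate the other, and track both immediately with a medium blank. Evidence across media is sparse, so repeat this. If only sonication increases size, perfuse freshly vortexed beads and recheck the feed when the run ends. If both parts clump, look into medium, concentration and stock.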